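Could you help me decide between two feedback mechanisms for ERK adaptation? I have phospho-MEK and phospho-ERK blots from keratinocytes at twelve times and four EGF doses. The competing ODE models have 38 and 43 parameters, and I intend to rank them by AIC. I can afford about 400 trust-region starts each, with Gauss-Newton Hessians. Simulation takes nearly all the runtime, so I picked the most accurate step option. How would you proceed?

AIC can mislead if either model misses its best fit, so change that option first. Minimize each step's quadratic model, within the trust radius, only over the plane spanned by the gradient and Newton direction. Exact steps usually deliver fewer successful starts per gradient evaluation, probably because they track Gauss-Newton's errors more closely.

Reports are mixed, so try both options on shared starts. For each model, count runs within two negative log-likelihood units of its pooled best, then divide by gradient evaluations. Inspect both numbers, keep the plane unless it clearly loses, and then compute AIC.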